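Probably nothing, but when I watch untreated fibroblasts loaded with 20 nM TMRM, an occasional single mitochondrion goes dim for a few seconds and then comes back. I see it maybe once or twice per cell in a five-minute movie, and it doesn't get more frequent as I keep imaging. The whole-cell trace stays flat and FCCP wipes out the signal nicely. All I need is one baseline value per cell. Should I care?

No, not for a baseline measurement. Brief, reversible depolarizations of single mitochondria, usually called flickers, are well known in healthy cells. Light damage would typically make them more frequent or longer as imaging goes on, and you see neither a rising rate nor a drifting trace. One mitochondrion dimming for a few seconds barely affects a whole-cell average, and your FCCP response confirms that the signal depends on potential.

To get your value per cell, I would do the following:

- Take the median of the cell's mean intensity over about ten frames spanning a minute. This handles the odd flicker without any manual editing, and you can use your existing movies.
- Subtract background, or the same cell's post-FCCP signal if you have it, using one approach throughout.
- Measure within a mitochondrial mask if cells differ much in spreading or mitochondrial content, since both affect the whole-cell mean.
- Keep the 20 nM TMRM in the imaging medium, and use the same loading time, temperature and microscope settings so that values stay comparable.

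I would only revisit the flickers if a later treatment made them much more common, or if mitochondria started staying dark. Then it would be worth repeating at lower illumination and counting events per cell per minute. As things stand, go ahead and collect your baselines.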